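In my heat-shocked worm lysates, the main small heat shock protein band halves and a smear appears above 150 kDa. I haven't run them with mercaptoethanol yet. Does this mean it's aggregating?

Possibly, but you can't tell yet. Assuming this is an SDS gel, ordinary small heat shock protein oligomers and most non-covalent aggregates should fall apart. Without reductant, my first guess is disulfide-linked material, formed either in the worms or during lysis.

Run control and heat-shocked lysates with and without fresh 5% mercaptoethanol or 100 mM DTT, heated at 95 °C for five minutes. Leave empty lanes between the sets because reductant diffuses. If the smear collapses and the main band recovers, the smear is disulfide-linked. If it persists, try 8 M urea with DTT at room temperature. Clearing then suggests SDS-resistant aggregates, while survival suggests other crosslinks or very stubborn aggregates.

Should it prove reducible, repeat the harvest with 50 mM NEM in the lysis buffer. A smear that still appears probably formed in the animal.

To test aggregation directly, lyse in mild detergent, clear debris gently, then spin at about 20,000 g for 20 minutes. Blot equivalent proportions of total, supernatant and pellet under reducing conditions. Movement into the pellet shows insolubility, although these chaperones also go there by binding aggregated clients.

Don't read the halved band as half the protein having moved into the smear, even if reductant restores it. Large species can transfer and bind antibody differently, and oxidised monomer may stay in place but escape the antibody until reduced. If the smear is reducible and you need the proportion, cut out a non-reducing lane, reduce it and run it across a second gel (a diagonal gel), then compare the monomer spot with the signal released from the smear.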